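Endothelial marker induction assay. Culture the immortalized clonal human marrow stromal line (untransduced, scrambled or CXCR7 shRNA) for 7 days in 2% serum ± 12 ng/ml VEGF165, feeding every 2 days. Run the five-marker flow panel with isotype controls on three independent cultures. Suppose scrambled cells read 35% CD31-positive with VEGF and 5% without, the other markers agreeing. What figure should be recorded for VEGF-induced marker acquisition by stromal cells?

Let's start with what goes into the flask. Could VEGF be expanding a few endothelial cells or progenitors that were already there? In fresh marrow cultures we would take that seriously, but this line descends from one cell, so passengers from the marrow have been excluded. We would need a later cross-contamination large enough to supply about a third of the culture, and nothing points to one.

Next we walk through the handling. Low serum slows growth and supplies small amounts of other factors, while the plastic and repeated feeding can influence phenotype, but both arms share all of these. Any carrier albumin in the VEGF is tiny beside that in 2% serum. The vector, scrambled hairpin and any selection drug are also common to both arms, and our untransduced cells will show whether they altered responsiveness.

At harvest, detachment enzymes can clip surface epitopes, which would tend to lower our count. Dead or enlarged cells can bind antibody nonspecifically or fluoresce more, but a shift big enough to mimic 30 points should be obvious in the isotype controls. Agreement among the other markers also argues against a peculiarity of the CD31 antibody.

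So we subtract 5% from 35% and record a VEGF-induced increase of 30 percentage points in CD31-positive scrambled-control stromal cells at day 7, with both raw values alongside. We can call that endothelial marker acquisition by the stromal line.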